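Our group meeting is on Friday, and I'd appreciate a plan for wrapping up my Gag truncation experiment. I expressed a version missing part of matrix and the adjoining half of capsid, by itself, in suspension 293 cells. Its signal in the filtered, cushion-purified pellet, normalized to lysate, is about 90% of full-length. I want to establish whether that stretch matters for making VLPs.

A slide saying "90% assembly" could credit a construct that makes no particles. Misassembled Gag can pellet plentifully, probably riding on shed membranes.

On Friday, report 90% release of pelletable Gag, with assembly unresolved. Then set up independent transfections with full-length and vector controls, fix at around 48 hours, and get thin-section electron micrographs. Call the stretch dispensable only if you see spherical buds and released shells like the full-length ones, about 100 nm across. Broad, dense patches alone suggest failed assembly, which you should check by imaging the pellet.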